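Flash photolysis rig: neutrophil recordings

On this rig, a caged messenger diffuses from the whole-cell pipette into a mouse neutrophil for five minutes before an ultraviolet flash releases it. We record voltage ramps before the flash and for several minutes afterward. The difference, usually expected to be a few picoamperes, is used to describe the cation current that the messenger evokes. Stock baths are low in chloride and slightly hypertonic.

1. Perfuse 100 µM NPPB from before break-in until the last ramp. The dialysis that loads the cage also activates an anion current, hypertonic bath notwithstanding. Any growth after the flash survives subtraction and resembles a response.
2. Use gluconate inside and out, but never as a reason to omit the blocker. Even this bulky ion enters through the channel and produces outward current.
3. Hold internal ionic strength near 150 mM, taking half the sum of each concentration times its charge squared. Lower values strengthen the unwanted current.
4. Verify that NPPB spares the cation channel, ideally using an agonist in perforated patch. That configuration avoids the anion current, although it cannot load the cage.
5. If proton current interferes, supply 100 µM free Zn²⁺, allowing for binding by gluconate. Zinc will not remove the anion current.
6. Run full-length pilots without a flash, ending in chloride with free divalents unchanged and junction potentials corrected. Extra outward current signals incomplete block. The evidence for needing NPPB in gluconate is qualitative, so measure what remains here.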